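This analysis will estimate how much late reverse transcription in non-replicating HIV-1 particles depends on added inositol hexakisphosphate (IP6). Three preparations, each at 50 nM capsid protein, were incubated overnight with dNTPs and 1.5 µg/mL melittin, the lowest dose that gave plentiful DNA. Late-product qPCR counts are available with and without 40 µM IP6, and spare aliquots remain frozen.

These counts will be treated as provisional. Below about 2.5 µg/mL melittin, late DNA can form without IP6, possibly because leftover membrane protects the core, so the requirement may be understated. Since evidence for that threshold is thin, we will test spare aliquots at 1, 2.5, 5, 10 and 20 µg/mL, each with and without IP6. At each dose, we will divide supplemented by unsupplemented late copies. The final estimate will use a dose where this ratio has reached a high plateau and supplemented yield remains strong, provisionally 10 µg/mL.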